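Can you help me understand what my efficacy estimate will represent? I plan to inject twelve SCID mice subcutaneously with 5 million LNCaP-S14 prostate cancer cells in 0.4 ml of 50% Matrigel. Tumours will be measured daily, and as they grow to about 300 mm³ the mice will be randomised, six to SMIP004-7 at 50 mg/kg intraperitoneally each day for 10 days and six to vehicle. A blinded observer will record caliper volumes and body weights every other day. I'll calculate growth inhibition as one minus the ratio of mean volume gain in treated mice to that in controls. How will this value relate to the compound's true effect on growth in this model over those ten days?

Matrigel holds the injected cells together while they establish and recruit a blood supply. The initial swelling subsides as fluid is absorbed, and successful grafts then enlarge through cell proliferation. Your daily measurements follow that course, so mice enter the study with tumours that have been seen growing to about 300 mm³.

Could the treated mice nevertheless have grafts that were going to stall anyway? To bias the estimate, such grafts would have to fall preferentially into that group. Failed takes never reach enrolment, and you randomise only after growth is established, so any tumour that later slows is equally likely to be in either arm. The vehicle group captures that spontaneous slowing. Any chance imbalance is ordinary sampling error and does not systematically favour the drug.

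Your value should therefore be a fair, essentially unbiased estimate of how much this SMIP004-7 regimen reduces tumour volume gain over those ten days. Using gain subtracts each tumour's starting size, and blinding keeps expectations out of the caliper readings. For illustration, mean gains of 120 mm³ with drug and 400 mm³ with vehicle would give 70% inhibition. Zero means no effect, 100% means no net growth, and more than 100% means regression.

With six mice per group, the estimate may land somewhat above or below the true effect, so report it with a confidence interval, alongside the growth curves and body weights.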